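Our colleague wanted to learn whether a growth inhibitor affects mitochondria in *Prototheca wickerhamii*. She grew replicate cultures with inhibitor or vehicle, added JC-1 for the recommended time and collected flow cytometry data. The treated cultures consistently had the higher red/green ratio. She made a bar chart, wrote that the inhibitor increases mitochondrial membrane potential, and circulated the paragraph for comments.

Sent out as written, the paragraph would claim a gain in potential when there may have been a loss or no change. In this organism even CCCP, which is used to dissipate potential, can elevate the JC-1 ratio. Little is known about how widely or why that happens, and more replicates of her two conditions would not reveal it.

The essential revision is a repeat with CCCP, ideally as a concentration series, stained exactly like the accompanying vehicle and inhibitor samples. Dye-free treated cells will provide background. After correcting both channels and viewing them individually, she should divide red by green, then divide that ratio by the matching vehicle ratio to obtain F for every replicate.

The CCCP value then governs the wording. A value well below 1 gives her reading provisional support. A value close to or above 1 leaves the direction undetermined. She should also resist switching her conclusion to depolarization because the inhibitor resembles CCCP, as both could be changing how cells handle the dye.

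She should next assay separate portions with propidium iodide and DCFH-DA, keeping dose and exposure time the same. An oxidation increase would lend weight to a mitochondrial effect, although permeabilization could itself account for altered staining. Electron microscopy is worthwhile if accessible, because it can show damage that JC-1 misses. These observations cannot say which way potential moved. For that claim she needs confirmation from another potential-sensitive dye that responds properly to an uncoupler.

Today, her paragraph can give the ratio increase, noting that she has not validated an assay that has behaved paradoxically in this species. Should CCCP also raise the ratio, she can write: "The inhibitor and CCCP both elevated JC-1 red/green fluorescence. Mitochondria may be perturbed, but neither a change in potential nor its direction has been demonstrated."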